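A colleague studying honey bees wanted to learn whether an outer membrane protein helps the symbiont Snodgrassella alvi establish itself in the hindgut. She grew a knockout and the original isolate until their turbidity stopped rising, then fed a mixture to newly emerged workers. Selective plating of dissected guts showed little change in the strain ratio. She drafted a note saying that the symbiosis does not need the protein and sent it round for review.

That note could dismiss a protein that matters greatly. The bees received only stationary cells, and some envelope mutants regain normal form when growth stops, allowing them to colonize deceptively well. Whether this symbiont behaves that way needs checking.

She should examine resting and dividing cells microscopically, then feed separate bees either a stationary pair or an exponential pair of strains, with equal live counts. Each bee's competitive index is its knockout-to-original ratio divided by the ratio plated from its feed. Comparing log indices between groups tests for masking. Meanwhile, her claim should cover stationary-phase feeding alone.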